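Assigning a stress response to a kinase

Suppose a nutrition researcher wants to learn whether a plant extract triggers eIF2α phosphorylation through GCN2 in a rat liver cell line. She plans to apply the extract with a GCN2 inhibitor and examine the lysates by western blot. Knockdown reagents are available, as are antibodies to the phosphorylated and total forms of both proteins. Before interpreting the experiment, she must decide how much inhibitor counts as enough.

It is tempting to define enough as the amount that abolishes GCN2 autophosphorylation. However, the substrate can respond well before the kinase's own band does. In UVC-irradiated human U2OS cells, A-92 prevents the increase in phospho-eIF2α at a concentration that mostly preserves autophosphorylation. At about fourfold that concentration, it increases phospho-eIF2α unaided. A comparable overdose in the liver cells could make a GCN2 response appear resistant to inhibition, and so point to the wrong kinase. The mismatch is not uniform across laboratories, and in a new system it is something to anticipate and test.

The researcher should first prepare vehicle and a twofold inhibitor series, each with and without extract, using the exposure time of the main experiment. She should also treat GCN2-depleted and control cells with and without extract. This control carries particular weight with an unfamiliar stimulus, because PERK, PKR and HRI all modify the same residue, Ser51.

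She then blots for both forms of both proteins, confirms the depletion, and calculates the ratio R of phosphorylated to total eIF2α. At each dose:

Fraction remaining = (R with extract and inhibitor − R with vehicle only) / (R with extract and vehicle − R with vehicle only).

The depleted cells show how far this fraction ought to fall. If they have no response, the goal is near zero. If they retain part of it, their level is the goal. If they respond fully despite thorough depletion, another kinase is the likely source.

When autophosphorylation declines in parallel with R, either measurement can fix the dose. When it persists, she should first try the lowest concentration that reaches the goal without increasing R in the absence of extract. She should then attribute to GCN2 the part of the response that both this dose and the knockdown remove.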